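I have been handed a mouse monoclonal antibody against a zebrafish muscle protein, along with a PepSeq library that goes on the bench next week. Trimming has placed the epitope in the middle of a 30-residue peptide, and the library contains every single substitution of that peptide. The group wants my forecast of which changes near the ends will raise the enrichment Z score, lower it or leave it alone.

My first instinct is to mark every flanking change as neutral, with a bonus for cysteine because two peptides might pair into a bivalent dimer. Both guesses are poor for this assay. The parent has no cysteine, and adding one tends to reduce enrichment even far from the epitope. I will therefore write "lower" beside every cysteine variant.

For the other amino acids, I will centre my forecast on wild type and give it wide margins. Individual variants can land severalfold higher or lower, and the residue introduced will not tell me which way.

I cannot put a number on the cysteine loss yet. The evidence comes from very few antibodies, and disulfide formation is only a possible explanation. Once the triplicates are back, I will divide each flanking variant's mean Z by the wild-type mean and group the ratios by introduced residue. The cysteine median will give me the penalty, and the scatter of the rest will show what context alone can do. I will also warn the group that a drop with cysteine alone is no reason to extend the epitope.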